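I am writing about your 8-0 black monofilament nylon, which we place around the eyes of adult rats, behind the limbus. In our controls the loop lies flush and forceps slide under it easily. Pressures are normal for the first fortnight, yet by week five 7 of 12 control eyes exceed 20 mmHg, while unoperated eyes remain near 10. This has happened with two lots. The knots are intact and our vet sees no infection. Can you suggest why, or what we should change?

Most likely your control loops are too snug. A loop that lies flush can admit forceps and leave early pressures normal, yet cause sustained hypertension within three to five weeks. It appears to tighten, probably compressing venous drainage. Why is unclear, but it happens even in fully grown eyes. Seeing this with two lots makes a suture defect unlikely.

1. Tie new controls very loosely, with visible gaps between thread and conjunctiva after the final throw, and redo any that lie flat. A spacer may help reproducibility, but no gap size is established. Use shallow conjunctival passes that avoid the episcleral veins, and trim the ends short to limit irritation.
2. Pilot this in a few rats for at least six weeks. Photograph the loops and copy those that leave pressure normal.
3. Check slack and awake pressure weekly at the same time of day until the endpoint. Set an acceptance rule beforehand, such as at least 80% of readings below 20 mmHg. Allow spare animals, since even loose loops sometimes raise pressure.
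4. In existing controls, recheck the slack under anaesthesia. Thickened, vascular tissue over the thread suggests fibrosis.
5. Remove the loop from three or four affected eyes. A pressure fall within days supports constriction, while persistent elevation suggests scarred outflow vessels or angle damage.

If pressures still climb, place and immediately remove the control suture, which matches the surgery but omits the retained material. Where tissue reaction dominates, 8-0 polypropylene in both groups is worth trying, although it may tighten too.

The seven affected eyes should be reported separately, as they are no longer normotensive controls. Keep monitoring the other five.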